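Why do good controls sometimes miss a bad measurement? In stained fish retinas, leftover eye jelly clings over the densest band of nerve cells. Those cells stain faintly and probably go undercounted, while the exposed periphery gives reassuringly normal numbers.

My other reading concerns lipid passing between cultured cells. A fine-pored insert can hide transfer that unfiltered donor medium reveals, possibly by retaining large carriers. Both methods seem to report only what has a clear path.

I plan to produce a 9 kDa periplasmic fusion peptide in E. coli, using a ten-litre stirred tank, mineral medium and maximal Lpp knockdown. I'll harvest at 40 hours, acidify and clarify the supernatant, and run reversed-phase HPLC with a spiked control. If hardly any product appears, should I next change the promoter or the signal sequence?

My control and my product may not be equally exposed, and a covered target goes missing while an uncovered one behaves. The spike is my retinal periphery. The jelly's counterpart is probably outer membrane vesicles enclosing the peptide. Under these conditions HPLC can show almost nothing at a few tenths of a gram per litre, even if it works in plates, and I'd be recloning needlessly.

I can't clean off this covering as one does jelly, because discarding vesicles would probably discard product. As the insert warns, I should avoid filtration.

Before touching the construct, I'll pellet the cells, heat untreated supernatant in SDS sample buffer, and run dilutions on a 10–20% Tricine gel with standards and a preinduction sample. The intact Coomassie band will supply my titer until HPLC agrees with it across the reactor run.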